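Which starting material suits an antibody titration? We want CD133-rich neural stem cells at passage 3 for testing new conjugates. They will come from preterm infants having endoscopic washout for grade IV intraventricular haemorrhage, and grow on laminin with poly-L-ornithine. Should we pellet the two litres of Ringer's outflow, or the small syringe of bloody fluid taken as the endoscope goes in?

Best answer: You are choosing between what was sitting in a space and what was flushed through it afterwards. Anything loose that builds up in such a space tends to leave with the original contents, so a big rinse can be a poor source of it.

Stem cells shed from the ruptured germinal zone probably behave this way, though that is untested. With the outflow, you would be titrating on mostly negative cells. Expect about a quarter to carry CD133 at passage 3, against roughly 60% from the initial fluid. Those figures rest on few donors and vary widely.

Take the syringe, and keep lavage out of that culture. Ask for collection into a 50 mL syringe with minimal suction, before any Ringer's enters. Spin it alone at 370 × g for 10 minutes and plate the pellet, red cells included.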